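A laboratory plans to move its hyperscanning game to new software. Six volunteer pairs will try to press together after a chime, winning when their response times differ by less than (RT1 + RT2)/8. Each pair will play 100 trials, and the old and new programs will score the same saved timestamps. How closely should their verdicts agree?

The win count can rise through something other than the skill it represents, and such scores flatter whoever has the incidental trait. Here, quick reactions are naturally alike, so partners can win by racing without coordinating. Findings vary between labs, and anyone measuring anticipation should check for this. The proposed remedy is a smoothly narrowed fast margin, with a warning that speed makes the task harder and no disclosure of the formula.

That error, however, requires someone to read wins as coordination. This comparison concerns two programs applying one inequality to identical numbers. However the volunteers produce those numbers, correct programs must return the same verdicts. Keep the conventional rule and instructions, compare the outputs trial by trial, and expect complete agreement.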